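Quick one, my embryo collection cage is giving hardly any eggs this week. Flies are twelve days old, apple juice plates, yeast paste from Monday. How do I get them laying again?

Your flies are probably just past their best, and old yeast won't be helping. Laying usually peaks at about three to seven days, so set up a new cage with young adults, roughly 100 to 200 females and half as many males for a small cage. Give them two days with plenty of yeast before expecting good collections.

Meanwhile, move the current flies into a clean, dry cage and make fresh paste from active dry yeast and water, about as thick as peanut butter. Put a pea-sized blob on a moist, room temperature plate and change it morning and evening. If food was the problem, numbers should rise within a day or two. If they don't, rely on the new cage.

Should young flies also lay poorly, check their surroundings. They want about 25°C, 60% humidity, a regular light cycle and somewhere free of vibration. Replace dried or cracked plates, and allow a day's recovery after carbon dioxide. A wild type cage alongside will tell you whether it is the stock or the conditions.

For the best yield, collect around lights off, and lightly score the agar, since females like laying in grooves. If staging matters, discard the first hour's plate to clear retained eggs. Starting a fresh cage every week will save you from another gap.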